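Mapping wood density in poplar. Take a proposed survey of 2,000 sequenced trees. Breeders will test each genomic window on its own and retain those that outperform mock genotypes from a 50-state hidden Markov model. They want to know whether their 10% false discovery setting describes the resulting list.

In simulated European-like human sequences tested this way, these mock genotypes (knockoffs) exceed the target for rare and common variants. Five sets built by sequential regression on neighbouring variants hold it. Should poplar behave similarly, 10% flatters the list.

Simulate a few hundred traits with known, detectable causes on a representative 200 kb of the trees' genotypes. Scan them and average the noncausal share of selections per variant class, with empty lists contributing zero. Keep the pipeline if both meet 10% within simulation error. Otherwise, publish the simulated rate, or try sequential knockoffs on correlation-thinned variants and recheck.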